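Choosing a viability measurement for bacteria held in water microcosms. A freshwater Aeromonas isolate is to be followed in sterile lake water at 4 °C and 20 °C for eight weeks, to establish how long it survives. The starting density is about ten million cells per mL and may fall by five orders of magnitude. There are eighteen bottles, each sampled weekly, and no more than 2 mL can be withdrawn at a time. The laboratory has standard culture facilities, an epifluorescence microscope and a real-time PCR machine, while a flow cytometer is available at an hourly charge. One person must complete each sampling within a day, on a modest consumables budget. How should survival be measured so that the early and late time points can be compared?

I would use plate counts as the main measurement throughout, with a microscope count of total and membrane-intact cells alongside. Plating cheaply covers the whole range from ten million to a hundred cells per mL, while microscopy shows whether intact cells persist after they stop forming colonies, as Aeromonas can in the cold.

Mix each bottle and withdraw 2 mL. Use 100 µL for tenfold dilutions in sterile lake water, and plate five 10 µL drops per dilution on R2A, whose pyruvate helps stressed cells recover. As counts approach 10,000 CFU/mL, add duplicate 100 µL spreads, overlapping the methods for a week or two to check agreement. Below about 300 CFU/mL, spread 1 mL across three or four well-dried plates. Keep the medium and incubation constant, say 25 °C, counting drops before they merge and checking for late colonies through day five.

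Stain up to 0.5 mL with SYTO 9 and propidium iodide, collect on a black 0.2 µm polycarbonate filter, and count about 400 cells, diluting dense samples first. Doing this on day zero and fortnightly, and photographing fields to count later, keeps eighteen bottles within one day. Microscopy becomes unreliable below roughly 100,000 cells per filter, and an intact membrane does not prove that a cell is alive.

Flow cytometry is worth the charge if microscope time becomes limiting, although it also struggles at low densities. I would skip qPCR, because it counts DNA from dead cells, and even PMA treatment is unreliable when they greatly outnumber survivors.

Plot log CFU/mL relative to each bottle's day zero count, and compare temperatures by the time to a set reduction, such as 99%, with bottles as replicates. Call this culturable survival, and report blank plates as below the detection limit. Start with at least 200 mL per bottle so that sampling removes under 10%, and keep the 4 °C samples chilled until plating.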